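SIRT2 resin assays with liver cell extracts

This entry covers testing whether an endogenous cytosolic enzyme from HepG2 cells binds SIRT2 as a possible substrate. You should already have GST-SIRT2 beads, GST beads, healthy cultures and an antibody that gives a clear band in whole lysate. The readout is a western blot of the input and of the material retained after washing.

1. Give cultures 10 mM nicotinamide for 24 hours before harvest. Otherwise, the target may already be deacylated and bind poorly despite blotting well. Inhibitor added during lysis cannot undo this.
2. Keep matched vehicle dishes, because the benefit is not established for most targets. Adjust exposure if viability suffers.
3. Lyse cold and incubate both extracts with each resin overnight at 4°C. Leave out NAD⁺, which would permit deacylation.
4. Wash five times and compare bound signals relative to their own inputs, since treatment can shift abundance. Increased recovery suggests a substrate but does not prove one.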